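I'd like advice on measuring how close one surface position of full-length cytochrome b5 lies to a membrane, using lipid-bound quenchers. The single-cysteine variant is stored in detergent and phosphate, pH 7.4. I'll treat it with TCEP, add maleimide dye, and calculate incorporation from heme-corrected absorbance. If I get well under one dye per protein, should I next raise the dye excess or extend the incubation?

Heme interfering with the dye measurement would be the usual concern, but you already correct for it.

Both of your options drive a reaction harder while assuming that its target stays the same. Slower reactions at other groups then become significant, and their products get counted as the intended one. Protein synthesis in cell lysate has a similar catch, since the lysate also adds phosphates that alter the product's later degradation.

In your tube, extra dye and time will label lysines and the amino terminus. Incorporation will improve, but quenching will average over several positions, and you will assign that distance to one residue. Even normal partner binding would not expose this.

Do neither. A surface cysteine on b5 can form a disulfide dimer that, for unexplained reasons, survives TCEP. Look for it on a nonreducing gel, and test 10 mM DTT for 30 minutes at room temperature. Once you have essentially all monomer, desalt well and immediately give it fivefold dye for two hours. Locate the dye by tryptic digestion and tandem mass spectrometry before interpreting any quenching.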